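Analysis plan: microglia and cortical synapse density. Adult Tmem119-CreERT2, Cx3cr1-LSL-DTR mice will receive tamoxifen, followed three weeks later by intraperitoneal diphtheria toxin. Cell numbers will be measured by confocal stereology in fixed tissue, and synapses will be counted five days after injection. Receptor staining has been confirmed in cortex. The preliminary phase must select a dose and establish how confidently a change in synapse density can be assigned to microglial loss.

Selecting a dose from brain sections alone could conceal the loss of a more sensitive population elsewhere. Lung interstitial macrophages express both drivers in adults, so tamoxifen induction may give them the receptor too. With constitutive Cre, they are lost at around one tenth of the dose that reduces microglia. That ratio is not established for the inducible line and will be checked as follows.

1. We will screen adult expression data across organs for cells expressing both genes. Lung will be collected regardless, along with blood, spleen, gut and any further candidates. Staining for Cre and the receptor after the tamoxifen interval will guide priorities, since lineage labeling alone does not establish susceptibility.

2. Mice will be randomized to one injection of 0, 50, 150 or 500 ng. Littermates lacking the receptor will receive matching tamoxifen and toxin. Higher or repeated doses will be used only if microglial loss is inadequate.

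3. Brain and peripheral organs will be taken from the same animals on days 1, 3, 5 and 7. Early samples are required because lung macrophages can disappear within a day and return within a week.

4. Blinded observers will distinguish interstitial from alveolar macrophages by tissue position and CD64 and CD11c staining, subdividing interstitial cells by CD206. A pooled count could be dominated by surviving alveolar cells. Monocytes, neutrophils and eosinophils will be scored on adjacent sections.

5. Total cell number will equal numerical density multiplied by reference volume. For each population, dose and day, fractional depletion will equal 1 minus the ratio of the treated mean to the vehicle mean, reported with a confidence interval using mice as replicates.

6. If no dose reduces microglia alone, the main study will add a low-dose arm with verified lung depletion and intact microglia throughout. Synaptic changes in this arm will count against microglial loss as the sole cause. Their absence will not exclude other high-dose effects.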